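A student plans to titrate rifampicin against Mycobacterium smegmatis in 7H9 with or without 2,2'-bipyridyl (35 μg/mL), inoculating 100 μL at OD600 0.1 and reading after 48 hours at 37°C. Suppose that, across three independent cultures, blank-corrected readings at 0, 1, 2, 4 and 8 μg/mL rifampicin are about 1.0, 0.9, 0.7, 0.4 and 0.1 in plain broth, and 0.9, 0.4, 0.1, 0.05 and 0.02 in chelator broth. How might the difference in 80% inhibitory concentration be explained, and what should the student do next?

I'll start by comparing each arm with its own drug-free reading. In plain broth, 80% inhibition means reaching 0.2, which first happens at 8 μg/mL. With chelator it means reaching 0.18, which first happens at 2 μg/mL. That is a fourfold shift, and rough interpolation gives much the same ratio.

Could the chelator simply be suppressing growth by itself? Alone, it lowers the reading by only 10%. If that acted independently of rifampicin, I would expect 0.9 times 0.7, or 0.63, at 2 μg/mL, whereas the reading is 0.1. The chelator would need to cut growth by about 85% to explain that. A plateau at 48 hours could hide some slowing, but I doubt it hides enough to account for a fourfold displacement of the curve.

I also wonder whether iron is responsible. Bipyridyl binds ferrous iron, and iron restriction could weaken metabolism or the envelope, letting rifampicin act more effectively. However, it binds copper and zinc too, so these readings leave the mechanism open.

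I read this as real sensitization to rifampicin, with the 80% inhibitory concentration falling from 8 to 2 μg/mL, plausibly through iron restriction. The student should next repeat the titration with iron added back to the chelator broth, including iron-only wells and matched blanks because the iron complex is red. A return towards 8 μg/mL would support the iron explanation, and the same shift in chelator-free, low-iron medium would make it convincing.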